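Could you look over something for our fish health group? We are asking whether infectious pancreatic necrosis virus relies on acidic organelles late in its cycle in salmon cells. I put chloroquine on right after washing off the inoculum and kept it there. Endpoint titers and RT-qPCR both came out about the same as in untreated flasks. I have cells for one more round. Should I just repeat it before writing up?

Spend those cells on different starting times. Repeating the schedule would repeat its blind spot: virus can reach normal yield under an inhibitor present all along, yet be hit hard by the same concentration introduced in mid-growth. That rests on little evidence and may not apply to your virus, but your current flasks cannot tell you.

Use part of the batch to find when RNA and titer climb in a synchronized cycle at your incubation temperature. With the rest, begin chloroquine after adsorption, shortly before the climb, in its middle, as it finishes and after it levels off. Put spare flasks within the climb, where a short window is easily missed. Give each a control with the same medium change, freeze a companion at dosing, and harvest the others together.

Work out log10(treated/control) for both assays. The companions distinguish stalled production from loss. Check organelle pH under early and late dosing, and confirm with bafilomycin, since chloroquine has other actions. Write "not required" only if every start is harmless while the organelles are neutralized.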